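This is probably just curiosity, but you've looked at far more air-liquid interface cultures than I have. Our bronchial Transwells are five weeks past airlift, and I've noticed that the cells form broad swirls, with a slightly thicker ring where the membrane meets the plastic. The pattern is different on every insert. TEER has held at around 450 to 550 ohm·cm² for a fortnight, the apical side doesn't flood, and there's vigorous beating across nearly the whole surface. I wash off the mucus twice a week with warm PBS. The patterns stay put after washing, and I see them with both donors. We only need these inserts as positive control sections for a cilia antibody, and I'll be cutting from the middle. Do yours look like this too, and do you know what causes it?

I don't have cultures of my own to compare, but swirls and a thicker rim are both familiar features of mature bronchial ALI cultures. With stable TEER, a dry surface and widespread beating, yours sound healthy.

The swirls probably reflect cells lining up with their neighbours. They migrate in streams while the sheet is young, and the pattern gets locked in as they crowd and stop moving. Ciliary beat also becomes locally aligned through planar cell polarity and feedback from fluid flow, which can produce rotating mucus too. An insert has no lung-to-throat axis to set a direction, so each one settles into its own pattern. Since yours survive washing, you're most likely seeing the arrangement of the cells themselves.

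The ring is an edge effect. Cells pile up where they meet the wall, and the meniscus keeps a little extra liquid and mucus there. It won't affect sections from the middle.

You can fix them whenever it suits you. Give them their usual wash first, since mucus can mat the cilia and add background. Unless your antibody needs something else, use 4% paraformaldehyde on both sides for about 30 minutes at room temperature, then cut out the membrane, halve it and embed it with the cut edge down. That gives you central cross sections with the cilia in profile.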